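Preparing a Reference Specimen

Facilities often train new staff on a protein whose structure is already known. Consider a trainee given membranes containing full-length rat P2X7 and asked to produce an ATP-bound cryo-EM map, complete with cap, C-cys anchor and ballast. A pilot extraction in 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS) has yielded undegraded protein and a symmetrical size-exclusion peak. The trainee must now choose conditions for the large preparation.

The natural choice is to scale up the pilot unchanged, and here that choice is correct. The detail to confirm beforehand is the species of the receptor. Human P2X7 requires roughly twice as much CHS during extraction, about 17 mM in 40 mM DDM. If it is undersupplied, the map retains the extracellular domain and membrane helices but loses some or all of the cytoplasmic density. A clean pilot offers little protection, because that defect may first appear at reconstruction.

The trainee's receptor, however, comes from rat. Like the mouse ortholog, it yields complete maps at the lower sterol concentration, so there is no reason to reformulate the detergent.

The large batch is therefore solubilized at final concentrations of 40 mM DDM and 8 mM CHS. After 90 minutes of mixing at 4 °C, insoluble material is removed by a one-hour cold spin at 186,000 × g. Affinity purification and size exclusion follow as in the pilot, and ATP is added before vitrification.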